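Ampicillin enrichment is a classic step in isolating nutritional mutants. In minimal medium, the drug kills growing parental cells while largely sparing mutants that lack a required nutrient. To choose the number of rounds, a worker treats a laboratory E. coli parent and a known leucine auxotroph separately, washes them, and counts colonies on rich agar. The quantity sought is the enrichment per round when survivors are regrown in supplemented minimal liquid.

Plates may exaggerate this enrichment. Wall-damaged survivors of the growing parent can fail on rich agar yet recover in liquid, perhaps by tens of times, while arrested cells may be counted well.

Use most probable number instead. Before and after treatment, dilute washed cells tenfold to extinction, at least in triplicate, in drug-free treatment medium, adding leucine so that the auxotroph can grow. When no further wells become turbid, consult an MPN table and compare the surviving fractions. Evidence across strains is limited, so check plates against liquid separately for parent and mutant.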